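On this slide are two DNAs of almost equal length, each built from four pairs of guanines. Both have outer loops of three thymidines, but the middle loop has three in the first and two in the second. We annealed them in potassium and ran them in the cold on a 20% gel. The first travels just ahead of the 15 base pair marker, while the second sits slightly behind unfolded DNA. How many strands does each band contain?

Bands like these arise as a field pulls molecules through a mesh, which sorts them by shape as well as by size and charge. Among two-tetrad monomers, baskets move fastest, clockwise chairs come next, and anticlockwise chairs can fall behind the unfolded strand, where multimers also run. That last pattern rests on few assignments, but it means that our first band looks monomeric while our second could be either.

To decide, take the second DNA to the spectrometer. Do several of eight imino peaks lie above 12.0 ppm? Do they all disappear immediately in heavy water? Do they gain on other peaks when you dilute either DNA or potassium tenfold? Three affirmative answers identify a monomer. Multimers resonate mostly below 11.7 ppm and shelter some protons overnight.

You may see both, because NMR typically uses about fifty times the gel's concentration. So return to the gel's concentration and follow 295 nm up and down in temperature at 0.2°C per minute. Separated curves suggest multimers, and matching curves support a monomer. State the concentration with your answer.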